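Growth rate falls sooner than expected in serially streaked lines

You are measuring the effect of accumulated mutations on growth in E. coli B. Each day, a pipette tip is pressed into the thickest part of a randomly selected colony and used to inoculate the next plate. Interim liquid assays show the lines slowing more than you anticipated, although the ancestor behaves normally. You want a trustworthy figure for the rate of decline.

Most people first add lines or tighten the randomization of colony choice. Neither changes where the tip lands. The thick center is starved and is thought to favor survival over speed, so sampling it daily can produce slower, more stress-tolerant lines. Switching to the edge selects in the opposite direction and makes the decline look too small.

Restart from the ancestor and let the whole colony supply the inoculum. Steps 2 and 3 are the essential repair.

1. Put a mark on every plate before inoculating it. After incubation, locate the isolated colony nearest that mark.
2. At an unvarying colony age, remove all of that colony, including the thin outer ring, without contacting any other.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until it is free of clumps, giving all viable cells equal odds of continuing the line.
4. Streak or spread it promptly. Establish beforehand which dilution leaves colonies well apart.
5. At intervals, plate serial dilutions to obtain N, the viable cells per colony. Report decline per generation, counting about log₂N generations for each transfer.

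Shortening incubation is no substitute. Younger colonies have undergone fewer doublings, so a gentler decline per transfer need not mean that selection has changed.

Mixing leaves competition during colony growth intact. To assess it, simulate expansion to your N, choose one random founder, and repeat for your number of transfers, both with and without mutational effects on growth. Compare mean fitness, variance among lines and the proportion exceeding the ancestor with your observations. Report all compatible combinations of mutation rate and beneficial fraction, and sequence to count mutations.

For the old lines, disclose the central sampling and assay heat and ethanol survival beside the ancestor. Improved survival would support this diagnosis without proving it. The evidence is limited, the genetic basis is unknown, and the effect's size in your strain is best checked by running both transfer methods together.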